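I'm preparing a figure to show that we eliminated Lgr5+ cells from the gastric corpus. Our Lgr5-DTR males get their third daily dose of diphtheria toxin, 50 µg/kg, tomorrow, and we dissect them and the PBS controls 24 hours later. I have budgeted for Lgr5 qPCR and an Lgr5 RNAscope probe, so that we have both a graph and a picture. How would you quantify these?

I would spend the probe money on an antibody to gastric intrinsic factor (GIF) and build the figure around chief cell counts. Your two assays share a weakness. By harvest, surviving gland and isthmus cells appear to have turned up Lgr5, probably in response to stromal R-spondin 3. Your graph could be flat and your picture full of signal with hardly a chief cell left.

Keep your dissection time, since markers begin to return within about three days. Costain matched corpus sections for GIF, GSII lectin and Ki67. Score glands cut along their full length, recording GIF/GSII double positives in their own column. For every mouse, plot 1 − (GIF+ cells per gland ÷ PBS mean).

You want basal GIF+ cells almost absent after toxin and preserved after PBS. Add an H&E panel to show that the cells are really gone, and use the RNA to look for falling Gif and rising Rspo3.

Not every lab finds Lgr5 preserved, and the data are few, so run it alongside to see what yours does, without making it an inclusion criterion.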